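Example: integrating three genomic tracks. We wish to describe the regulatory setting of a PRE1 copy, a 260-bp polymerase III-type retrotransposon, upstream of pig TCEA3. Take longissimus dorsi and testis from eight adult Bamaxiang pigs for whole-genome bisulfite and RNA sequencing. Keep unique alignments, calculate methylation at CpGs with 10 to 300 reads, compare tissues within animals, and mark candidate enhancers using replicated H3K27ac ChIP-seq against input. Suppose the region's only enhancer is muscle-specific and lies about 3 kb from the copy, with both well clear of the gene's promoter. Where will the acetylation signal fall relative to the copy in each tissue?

In muscle, the H3K27ac signal will form a peak over the enhancer, about 3 kb from the PRE1 copy, with the copy itself at or near background. In testis, that peak will be absent, and both sites will lie close to input.

This follows from the resolution of the method. H3K27ac marks the nucleosomes flanking an active enhancer, typically across roughly 1 to 2 kb, and ChIP fragments are a few hundred base pairs long. A separation of 3 kb, or about fifteen nucleosomes, is therefore readily resolved. An unusually broad domain could send a shoulder towards the copy, but its summit would remain at the enhancer. Any acetylation at the TCEA3 promoter will appear as a separate feature.

Could transcription of PRE1 itself supply the signal? Active polymerase III genes can have acetylated nucleosomes beside them, but most copies of such repeats are methylated and silent. Even if this one were active, its signal would lie over the copy and its immediate flanks. To be mistaken for the enhancer, it would have to sit within about a peak's width of it, and it is too far away for that. Unique alignment may thin the coverage inside the repeat, but the element is only 260 bp long, so enrichment there would still show in the adjoining unique sequence. The muscle peak can be assigned to the enhancer.

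The other two tracks complete the description. We would expect lower methylation at the enhancer in muscle than in testis from the same pig, and higher TCEA3 expression in muscle if this gene is its target. Methylation of the copy is read separately from its own covered CpGs. We would annotate the locus as a PRE1 copy lying about 3 kb from a muscle-specific candidate enhancer upstream of TCEA3.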